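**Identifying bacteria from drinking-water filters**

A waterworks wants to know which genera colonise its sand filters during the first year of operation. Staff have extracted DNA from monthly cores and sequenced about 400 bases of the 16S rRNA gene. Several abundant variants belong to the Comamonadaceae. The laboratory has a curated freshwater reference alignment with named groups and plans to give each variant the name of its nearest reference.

Test the references before borrowing their names. Few bases separate these genera, so small errors in a curated alignment can rearrange the tree. Bootstrapping merely resamples the same faulty columns. Labels can mislead too: the tribe Lhab-A2 appears to combine *Limnohabitans* with relatives of *Polaromonas*.

1. Export references spanning each candidate tribe. Add near-full-length sequences from cultured members of every neighbouring genus, including *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*, so that misplaced references can join their true relatives.
2. Strip all gaps and realign the references and filter variants together in MAFFT. This is the essential step.
3. Select a substitution model from the data and build maximum likelihood and Bayesian trees.
4. Repeat with everything trimmed to the amplicon, and with the original alignment for comparison.
5. If a tribe splits, establish which part each variant joins.

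Name a genus only if placement remains supported at both lengths after realignment and any diagnostic probe sites covered agree. Otherwise, report the family and database label. The frequency of mislabelling is unknown, so this comparison is how you learn whether your variants are affected.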